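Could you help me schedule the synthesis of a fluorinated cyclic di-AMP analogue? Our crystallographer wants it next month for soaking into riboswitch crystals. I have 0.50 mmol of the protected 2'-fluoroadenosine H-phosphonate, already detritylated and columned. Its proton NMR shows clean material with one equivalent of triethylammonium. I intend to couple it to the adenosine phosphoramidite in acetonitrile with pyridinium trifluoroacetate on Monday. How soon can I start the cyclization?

That triethylammonium signal typically arises because the H-phosphonate is purified with triethylamine in the eluent. The resulting salt may barely dissolve in acetonitrile, leaving you little dimer to cyclize. Extra pyridinium trifluoroacetate or ethylthiotetrazole will not cure that, so begin Monday with dichloroacetic acid and pyridine, although the trityl is gone.

Dissolve the salt in 6 mL of dichloromethane. Add 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane, stir for 10 minutes, and add 0.73 mL of pyridine. Evaporate, then co-evaporate three times with anhydrous acetonitrile. Do not wash or column the residue, since its pyridinium dichloroacetate probably activates the amidite.

Confirm that it dissolves in 1.25 mL of dry acetonitrile. Add 0.65 mmol of amidite in another 3.75 mL and stir for 10 minutes without activator. Once phosphorus NMR shows the phosphite near 140 ppm, oxidize with 1.5 mmol of tert-butyl hydroperoxide for 30 minutes. You can then quench, detritylate and cyclize that day.

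Evidence for this is limited, so first check dissolution and acid tolerance on a small portion.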